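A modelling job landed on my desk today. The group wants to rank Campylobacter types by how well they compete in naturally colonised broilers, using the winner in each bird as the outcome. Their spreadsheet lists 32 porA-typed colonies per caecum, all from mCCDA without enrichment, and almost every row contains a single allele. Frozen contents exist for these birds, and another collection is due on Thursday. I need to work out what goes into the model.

Everything rests on the winner column, and I cannot fill it from colonies. All 32 could belong to a type holding roughly 20% of direct reads, while a more abundant one grows unpicked on the same agar. My model might simply rank readiness to form pickable colonies. Differences in growth or spreading could explain this, though the mechanism is unproven.

Nor can I use 1 − 0.05^(1/32) to put rivals below 9%. It bounds neither the caecum nor the plate's total growth, and raising n leaves the bias intact. The outcome has to come from deep sequencing of the sample, supported by a sweep.

On Thursday, we should mix each sample, freeze one part and plate the other. After saving isolates, we should wash off the entire plate, including merged growth. Both parts need DNA extraction, with bead beating for the frozen contents, including the archive. I will start at a tenfold dilution to ease inhibition.

Next come triplicate high-fidelity PCRs of the porA short variable region and deep sequencing, with blanks and a mixture of known composition. My pipeline must resolve exact variants of differing lengths and reject chimeras, stop codons and variants with no more than ten reads in total. Surviving rarities may still be errors or cross-talk. I will verify rarefaction plateaus and subsample to a common depth.

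For each bird, I will compute Bray–Curtis dissimilarity between direct and sweep proportions, 1 − Σ min(pᵢ, qᵢ). Sweeps tell me what is culturable, but only direct proportions enter the model. I will also compute (1 − p)^32 for missed types of frequency p, since tiny values expose systematic disagreement.

That check matters because the evidence covers few flocks and one medium, and offers no factor for repairing the spreadsheet. My ranking must also acknowledge possible PCR bias and that one allele can cover several strains.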